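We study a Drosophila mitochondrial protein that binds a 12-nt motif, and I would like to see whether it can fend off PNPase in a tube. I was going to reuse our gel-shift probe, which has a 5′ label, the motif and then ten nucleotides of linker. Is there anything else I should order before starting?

Those ten linker nucleotides matter, because they could give PNPase enough of a start to chew through the occupied motif. Order a probe ending in a 3′ hydroxyl 0–1 nt after the motif. Score how much stays full length relative to protein without enzyme, checking that protection grows with dose and disappears with BSA or nonbinding RNA. Save tailed probes for boundary mapping with Dis3. This advice derives from a single yeast protein and reports conflict, so include your old probe to see whether it applies.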